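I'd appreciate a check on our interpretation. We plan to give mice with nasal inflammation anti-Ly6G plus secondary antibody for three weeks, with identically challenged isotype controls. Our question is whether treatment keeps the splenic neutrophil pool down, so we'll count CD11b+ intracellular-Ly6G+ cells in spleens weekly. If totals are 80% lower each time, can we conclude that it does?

Yes, although a single total can mislead when it covers sizeable parts with different responses. In sequence-learning tasks, for instance, averaging trials from before and after people adjust to a new sequence probably understates their initial slowing.

In the nose, this treatment can reduce Siglec-F+ neutrophils more consistently than Siglec-F− ones, for reasons unknown. Results across labs are mixed, so nasal studies should check both subsets at each timepoint.

That problem needs both populations to be present in appreciable numbers. Your question concerns the spleen, where Siglec-F+ neutrophils are scarce, so your total is essentially the Siglec-F− count and splitting it would add little. Use the totals as planned, and report an 80% reduction in splenic neutrophils at each harvest, with confidence intervals.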